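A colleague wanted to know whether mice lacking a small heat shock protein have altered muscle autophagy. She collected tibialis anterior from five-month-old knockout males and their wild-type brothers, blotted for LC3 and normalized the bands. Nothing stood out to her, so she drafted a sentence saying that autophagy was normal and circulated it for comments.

The sentence goes beyond the evidence. A muscle that both forms and clears autophagosomes slowly can hold an ordinary amount of LC3-II. She needs to measure accumulation while clearance is inhibited.

Before using more knockouts, she should give fed wild types vehicle or 0.4 mg/kg colchicine intraperitoneally at 0 and 24 hours, then dissect at 48. An increase is usual, but experience differs between labs, so her colony needs its own check.

With a clear increase, fed animals will do. She should size both genotypes' treatment groups from the pilot variance, blot them together, and subtract mean normalized vehicle LC3-II from the colchicine mean. The genotype-by-colchicine interaction tests her question.

Without an increase, her draft should read "basal flux was unresolved." Trying 0.6 mg/kg could kill the mice. She should instead add vehicle and drug groups fasted during treatment, which also suit questions about induction. Fasting requires explicit approval, free water, close monitoring and the briefest duration shown to give accumulation. Any difference found that way concerns induced flux alone.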